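In enzymatic PET depolymerization, a helper enzyme added to clear the inhibitory intermediate mono(2-hydroxyethyl) terephthalate (MHET) can slow the breakdown it is meant to speed. With FAST-PETase and free KL-MHETase on dilute, low-crystallinity powder at 50 °C and pH 8.0, 24-hour conversion falls as helper dose rises, even as terephthalic acid (TPA) purity improves. Mixtures trail FAST-PETase alone at first, and an intermediate dose pulls ahead only between 36 and 48 hours. Dosing simply to clear MHET therefore costs conversion at an early harvest, while screening only at 24 hours rejects a dose that wins later.

The helper may partly cover the hydrolase's substrate cleft, or it may compete for the plastic surface. The late gain possibly comes from relief of MHET inhibition, though longer hydrolase lifetime could also explain it.

With this pair under these conditions, use about one helper per three hydrolase molecules for a 48-hour harvest, and expect the early lag. For early speed, fuse KL-MHETase to the N-terminus of FAST-PETase through a flexible 36-residue linker. At equal molarity (about twice the protein mass), this fusion gives about a tenth more conversion than FAST-PETase alone at 24 hours, with nearly pure TPA. At 100 g/L solids, it reaches roughly 70% more conversion after about three days.

Simply adding enough helper to clear MHET is still right once the solid PET has been removed. A single sampling time is also enough when it is your fixed harvest time and includes a helper-free control.

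Results differ between labs, so check the effect in your own setup, especially with other enzymes, substrates, temperatures or solids loadings. Hold the hydrolase loading constant and run it alone and at helper-to-hydrolase molar ratios of 1:3 and 1:1, in triplicate, sampling at 24 hours and at your planned harvest. If the mixtures never trail, add helper as usual within that range. If they trail and then overtake, go by the harvest result. If they still trail, first try less helper, or add it after depolymerization.

In every comparison, calculate conversion as 192.2 g/mol times the summed moles of TPA, MHET and the diester BHET, divided by the initial PET mass in grams. Track purity, TPA's fraction of that sum, separately, because purer product can hide slower breakdown. Choose the helper dose by conversion at the time you will harvest, against a helper-free control sampled at the same time.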